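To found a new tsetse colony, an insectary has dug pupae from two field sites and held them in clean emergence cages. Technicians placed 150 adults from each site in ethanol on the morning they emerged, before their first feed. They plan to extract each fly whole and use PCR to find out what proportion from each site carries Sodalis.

A hasty verdict that whole-fly extracts will exaggerate prevalence would be wrong here, as tracing the source of the DNA shows.

Inflation arises in trypanosome surveys of trapped adults. If a fraction q of meals contains parasites, meals come every f days and their DNA lingers for w days, about q × w / f of flies test positive from residue. Preliminary figures put w at up to eight days in abdomens and one in heads. Those surveys should therefore use head plus proboscis, which detects Sodalis, T. vivax, T. congolense and, surprisingly often, T. brucei.

These adults never fed, so the residue term is zero. Their Sodalis came from their parents, chiefly through the mother's milk, and is exactly what the insectary wants to count. Discarding abdomens would only lose template.

Extract the flies whole as planned and amplify the chromosomal haemolysin gene. Check negatives with a tsetse PCR for extraction failure and with qPCR for low symbiont density. For each site, divide positives by successfully tested flies and give a binomial confidence interval.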